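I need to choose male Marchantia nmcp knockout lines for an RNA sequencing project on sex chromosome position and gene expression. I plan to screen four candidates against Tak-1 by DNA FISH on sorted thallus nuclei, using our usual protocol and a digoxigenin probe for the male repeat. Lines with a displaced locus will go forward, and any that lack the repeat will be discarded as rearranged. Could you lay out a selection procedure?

A quick screen could make you discard good knockouts as deletion lines. After routine formaldehyde fixation, nuclei lacking NMCP give no signal for this repeat even though they retain it, and Tak-1 works normally. Fixing in 0.1% formaldehyde restores detection, so build your selection around that change.

1. Harvest the candidates and Tak-1 together, keeping some plants in reserve for chromosome spreads.
2. Bring 125 µL of 16% formaldehyde to 20 mL with fixation buffer. Fix every line in this solution before isolating nuclei, holding time and temperature constant. Avoid compromising on an intermediate strength, since the upper workable limit is uncertain.
3. Sort, hybridize and image the samples in parallel, including a slide without probe to show the background.
4. Verify that DAPI outlines are unbroken in all lines and that Tak-1 has its familiar compact, mostly peripheral locus. This catches gross damage, but cannot guarantee that mutant chromatin retains its native structure.
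5. Record the proportion of intact nuclei with signal for each line, then score position and compaction. Expect a looser, more internal locus in the knockouts. Leave out any images from differently fixed material.
6. For a candidate that remains blank, fix reserve thalli in 3:1 ethanol and acetic acid for 30 minutes at 4°C. Make spreads and probe them alongside Tak-1. A signal establishes that the repeat is present, although it says nothing about interphase position.

When you interpret the expression data, do not cite the sensitivity to fixative as evidence of altered chromatin accessibility. Crosslinks might impede the probe specifically in the mutant, but they might instead weaken all signals until the diffuse one disappears.

Keep any line that is positive only on spreads for another attempt at localization. Send for sequencing those that show displacement relative to Tak-1 when both are fixed at 0.1%.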